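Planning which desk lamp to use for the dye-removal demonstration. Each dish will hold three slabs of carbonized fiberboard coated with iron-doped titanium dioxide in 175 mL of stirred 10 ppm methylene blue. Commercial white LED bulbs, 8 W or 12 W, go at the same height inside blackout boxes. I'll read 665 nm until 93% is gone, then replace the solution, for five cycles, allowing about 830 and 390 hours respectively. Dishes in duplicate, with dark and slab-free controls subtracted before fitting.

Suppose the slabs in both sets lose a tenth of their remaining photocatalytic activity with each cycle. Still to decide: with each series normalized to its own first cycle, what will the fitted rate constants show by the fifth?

The control-corrected first-order rate constant reflects both slab activity and light intensity. Normalizing to cycle one cancels the difference in bulb brightness, provided output stays steady. Could dimming spoil that? LED bulbs typically take roughly 15,000 hours or more to lose 30%, so over 830 hours I'd expect a few percent at most. Even if that allowance were needed for every cycle, dimming would stay small beside the slabs' decline.

Four losses separate the first and fifth cycles, so both series should run about 1, 0.90, 0.81, 0.73 and 0.66. Each ends roughly a third down. The 12 W bulb remains faster in absolute terms, so I'll use it for the demonstration.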